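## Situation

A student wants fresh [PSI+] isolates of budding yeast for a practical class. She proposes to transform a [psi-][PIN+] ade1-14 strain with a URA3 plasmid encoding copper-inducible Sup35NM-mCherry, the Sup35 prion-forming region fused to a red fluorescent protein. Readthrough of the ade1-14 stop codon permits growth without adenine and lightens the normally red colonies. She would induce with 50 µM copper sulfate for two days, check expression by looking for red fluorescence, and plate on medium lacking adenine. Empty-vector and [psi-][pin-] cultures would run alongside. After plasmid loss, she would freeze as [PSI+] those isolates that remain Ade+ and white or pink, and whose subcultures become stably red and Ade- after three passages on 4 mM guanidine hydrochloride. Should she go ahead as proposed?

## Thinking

The question is whether anything other than [PSI+] could pass her tests and end up in the freezer.

Start with the fluorescence. I know as a feature of this yeast system that the red pigment accumulating in ade1 mutants itself fluoresces, mainly in the vacuole, so red cells need not be making mCherry. However, her empty-vector culture carries the same mutation and will show that background. More importantly, fluorescence does not decide which isolates she keeps. Misreading it could waste a round of plating, but could not get a false isolate accepted.

Selection without adenine will also recover ade1 revertants and nonsense suppressor mutants, which can be pale and Ade+ just like the prion. Those changes are chromosomal, so they should persist through guanidine treatment and be rejected. The empty-vector and [pin-] cultures will indicate how common they are. Overproduced Sup35NM might instead cause readthrough by tying up normal Sup35 without establishing a heritable state, but she scores after plasmid loss, when that source is gone. Any passing effect of copper should have disappeared by then too.

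Guanidine does more than cure [PSI+], so the treated and untreated cells could differ in other ways. It can induce respiratory-deficient petites, which are known to develop little red colour. That might make her discard a real isolate, but it would not supply the stably red, Ade- result she requires. It also cures [PIN+], yet [PIN+] alone does not make this strain Ade+, so its loss cannot explain the change. Since only subcultures are treated, the stocks she freezes keep their prions.

Finally, she may lose very unstable or toxic variants along the way. That would matter in a survey of prion variants, but a practical class is better served by the stable ones, and accepting both white and pink colonies should leave some variety.

I am confident that plasmid-independent, guanidine-curable suppression arising after Sup35NM induction identifies [PSI+] well enough for this purpose. Yes, she should go ahead as proposed.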